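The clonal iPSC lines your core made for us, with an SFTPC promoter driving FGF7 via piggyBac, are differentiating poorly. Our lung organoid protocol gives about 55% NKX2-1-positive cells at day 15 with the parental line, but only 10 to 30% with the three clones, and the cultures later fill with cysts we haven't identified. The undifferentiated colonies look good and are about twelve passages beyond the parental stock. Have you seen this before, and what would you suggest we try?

My best bet is early FGF7 leak from the piggyBac insertions, since all three clones are affected and FGF7 promotes cystic growth. I'd check three things:

1. Measure transgene RNA at days 0, 3, 6 and 15, and treat parental cells with 10 ng/ml FGF7 throughout. Early expression plus a matching phenotype would implicate leak.
2. Check for over 80% CXCR4/KIT double-positive endoderm. Clones often need seeding density and induction time retuned.
3. Run a SNP array, watching for 20q11.21 gain, which healthy-looking colonies can hide. Replace abnormal clones.

Stain the cysts for NKX2-1, CDX2 and AFP to distinguish lung, gut and liver. Meanwhile, sorting CPM-positive cells at day 15 may keep experiments going. If leak is confirmed, switch to low-copy clones or inducible FGF7 at AAVS1, with passage-matched empty-vector controls.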